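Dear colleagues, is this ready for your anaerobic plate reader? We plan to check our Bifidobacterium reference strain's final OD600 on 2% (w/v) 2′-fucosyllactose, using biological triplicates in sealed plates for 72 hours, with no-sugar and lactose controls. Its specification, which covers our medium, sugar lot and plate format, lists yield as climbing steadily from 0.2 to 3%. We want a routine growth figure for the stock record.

Thank you for the details. Evaporation is the first concern with a three-day run, but your plates are sealed.

A single, rich dose of substrate also makes us pause, because output can pass through a maximum and decline as input grows. On this sugar, B. infantis can lose nearly half its attainable biomass at 2%, for no established reason. An uncharacterised strain can therefore be marked down unfairly unless lower concentrations are tried.

That error requires the peak to lie below the working concentration. Your strain's yield is still climbing at 2% and beyond, in the same medium, sugar lot and format, so there is no better yield hidden at a lower dose.

Please send the plates as planned, with no added concentrations. We will record the curves, and you can enter the blank-corrected final OD600 as growth on 2% 2′-fucosyllactose.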